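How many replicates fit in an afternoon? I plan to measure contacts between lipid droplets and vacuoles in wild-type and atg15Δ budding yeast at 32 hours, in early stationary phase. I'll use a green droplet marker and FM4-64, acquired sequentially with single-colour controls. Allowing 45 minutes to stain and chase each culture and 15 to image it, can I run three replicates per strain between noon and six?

**Best answer:** Most replies will mention bleed-through, but your single-colour controls will let you account for that. The weak point is that old and mutant cultures all get a slot sized for fast-growing ones. Whenever a deadline is inherited like this, whatever arrives late is recorded as missing. Veterinary labs meet this when typing Campylobacter fetus: slow hydrogen sulfide producers leave a test strip blank on day three and get labelled non-producers, though most blacken it by day five.

Your blank strip would be a vacuole that the dye hasn't reached. You would miss real contacts and might score droplets beside endosomes as false ones. Replication would only repeat the error.

Although 30 minutes delivers FM4-64 in log phase, early stationary wild type takes about three hours. Cells lacking Atg15 or Pep4 take longer, and nobody knows why. Before booking, try three, four and five hours on your mutant. Clean labelling isn't assured, so be ready to locate vacuoles by transmitted light and report the incompletely labelled fraction.

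Then schedule backwards, with overlapping chases in spent medium. If the mutant needs five hours, pulse it at 27 hours and wild type at 29, and image both at 32. Offset the replicate inoculations to match their microscope slots, and include a wild-type sample with the five-hour chase.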